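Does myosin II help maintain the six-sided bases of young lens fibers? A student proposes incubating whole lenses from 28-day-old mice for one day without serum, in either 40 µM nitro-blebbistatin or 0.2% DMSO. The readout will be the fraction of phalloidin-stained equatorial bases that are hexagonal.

These fractions arise from starting shape, incubation and treatment together. Incubation without serum itself destroys hexagons and produces extra protrusions. Subtracting the DMSO value therefore measures the drug's effect on already deformed cells, with few hexagons left to lose.

It follows that both groups need their baseline preserved. Just 1 ng/mL FGF2 does this for the youngest fibers, while also suppressing normal protrusions nearby. More is no safer, because 5–25 ng/mL crowds the tips. Give both groups 1 ng/mL, rather than an explant dose, and judge the DMSO controls against freshly fixed lenses.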